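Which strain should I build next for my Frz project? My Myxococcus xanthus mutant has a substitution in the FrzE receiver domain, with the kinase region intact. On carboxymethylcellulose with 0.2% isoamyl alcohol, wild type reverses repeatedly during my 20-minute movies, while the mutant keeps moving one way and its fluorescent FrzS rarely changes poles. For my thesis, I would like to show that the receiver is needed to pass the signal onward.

Delete frzZ in your receiver mutant and see whether reversals return at 0.2%, with the frzZ single mutant alongside. FrzZ amplifies signaling, so removing it should not help cells that already lack signal. Expect recovery to roughly the single mutant's moderate rate, because the receiver is a brake, and losing it under strong stimulation apparently stops reversals through excess signal. The mechanism remains unresolved.

Also titrate from zero, including wild type and a kinase null. Your mutant should reverse more than wild type up to roughly 0.075%, though your crossover may differ. Your present dose hides that.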